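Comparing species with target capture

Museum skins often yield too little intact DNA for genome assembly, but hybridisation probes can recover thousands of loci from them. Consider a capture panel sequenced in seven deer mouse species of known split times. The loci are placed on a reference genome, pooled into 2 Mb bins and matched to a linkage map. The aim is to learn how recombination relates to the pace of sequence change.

Differences at captured loci arise from ancestral variation plus later substitutions, just as in complete genomes. Their covariance with recombination r therefore changes with split time at a slope of about 2·Cov(k, r), where k is substitution rate.

Probes also sample chromosome ends, where heavy recombination can accompany faster substitution, partly through GC-biased gene conversion. An excess of a few percent there can make the pooled slope positive although the interior slope is negative. Removing terminal bins can therefore reverse the conclusion.

Plot binned divergence by position. If the ends lift progressively with deeper splits, calculate each pair's covariance for all bins and for the middle half, defined by physical position. Plot both against split time, shift the boundary to test the sign, and resample the same blocks for every pair. Report both results.

A negative, falling interior covariance suggests more efficient purifying selection where recombination is high, though mutation rates, exon density and GC content need considering. Laboratories have obtained mixed results, so test each chromosome in your panel.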